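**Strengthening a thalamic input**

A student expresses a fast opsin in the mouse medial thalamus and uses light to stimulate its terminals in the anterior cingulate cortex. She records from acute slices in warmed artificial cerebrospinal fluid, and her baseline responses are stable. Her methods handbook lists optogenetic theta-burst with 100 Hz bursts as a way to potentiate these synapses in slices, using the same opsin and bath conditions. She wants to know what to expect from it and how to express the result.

Expect potentiation. Slice protocols become uncertain when they are carried into awake animals, where they work in some preparations and do essentially nothing in others. This student is applying a slice protocol to slices of the same pathway, so the ordinary prediction stands.

Record for 30 minutes before and after theta-burst. Express each minute's response as 100 × amplitude / mean baseline amplitude, and subtract the change in slices given only test pulses. Results vary between laboratories, so use this routine comparison to check the size of the increase.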